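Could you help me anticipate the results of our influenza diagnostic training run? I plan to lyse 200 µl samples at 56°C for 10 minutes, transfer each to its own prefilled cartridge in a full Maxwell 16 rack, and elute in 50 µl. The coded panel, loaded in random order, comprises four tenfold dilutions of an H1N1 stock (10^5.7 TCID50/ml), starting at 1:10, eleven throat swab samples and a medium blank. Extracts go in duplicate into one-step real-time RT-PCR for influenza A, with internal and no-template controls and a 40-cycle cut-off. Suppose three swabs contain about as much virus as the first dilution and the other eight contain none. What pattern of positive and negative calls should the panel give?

The Maxwell 16 binds nucleic acid to paramagnetic particles and moves them through the wells of a prefilled cartridge. Each sample has its own cartridge, disposable plunger and elution tube. Going from 200 µl to 50 µl concentrates the RNA by up to fourfold.

Your dilutions run from 10^4.7 to 10^1.7 TCID50/ml, so the weakest puts about 10 TCID50 into the extraction. Assuming 5 µl of eluate per reaction, that is about one TCID50 before losses. Each infectious unit typically comes with very roughly hundreds to thousands of genome copies, comfortably above the detection limit of a good influenza A assay.

With strong positives sitting beside negatives, could RNA cross between cartridges? It would need to travel by splash or aerosol, since the instrument has no shared tips or liquid lines and each plunger stays in its own lane. Your strongest samples are also only a thousand times more concentrated than your weakest. A stray nanolitre of one would carry about 1/200 of the RNA in that weakest sample, so even an actual splash of that size would be marginal for detection. With ordinary care in loading, carryover is unlikely to change any call, and your nine negative samples provide a check.

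**Expect seven positives and nine negatives, with duplicates agreeing.** All four dilutions should be positive, with Ct rising by about 3.3 cycles per step, or ten cycles across the series. The three virus-containing swabs should be positive at about the Ct of the first dilution. The other eight swabs and the medium blank should show no influenza signal by cycle 40, regardless of rack position, with their internal controls amplifying normally. The no-template controls should stay negative.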